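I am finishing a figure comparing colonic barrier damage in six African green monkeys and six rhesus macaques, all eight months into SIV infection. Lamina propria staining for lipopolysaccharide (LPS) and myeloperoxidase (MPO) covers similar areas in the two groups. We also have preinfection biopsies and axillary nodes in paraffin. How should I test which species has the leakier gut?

Most people would compare the group means and report equal damage. However, green monkeys can reach those levels in good health, with intact epithelium and nearly LPS-free peripheral nodes, whereas healthy rhesus start much lower. These stains alone cannot rank the species.

Stain both time points together and subtract each animal's preinfection percentage of positive area from its current value. Measure the percentage of epithelial length with claudin-3 breaks, and stain the nodes for LPS and E. coli. Report barrier failure where a rise accompanies breaks and spread to the nodes.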